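When does a trusted number stop applying? Pure poly(lactic acid) forms disordered crystals at low temperatures, but with polyethylene glycol mixed in, it can form ordered ones there. Anyone who keeps the pure polymer's rule divides the melting heat by too small a reference and overstates crystallinity.

Earthworm testers moisten artificial soil to about half its water capacity. That fraction can leave natural soil too dry, since fine pores grip the water. In both cases, the number silently assumes the original material.

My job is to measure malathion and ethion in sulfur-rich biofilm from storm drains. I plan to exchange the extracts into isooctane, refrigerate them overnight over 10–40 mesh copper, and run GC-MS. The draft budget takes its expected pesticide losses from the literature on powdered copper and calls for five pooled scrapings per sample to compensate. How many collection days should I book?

My calendar also rests on a number from another material. Powder is my pure polymer or artificial soil, and granules are the newcomer. Their smaller surface probably makes them less destructive, so I may be pooling away information about individual drains to offset a loss that never comes. Unlike the soil case, I have no curve for converting between materials and must measure.

Powder's severe losses do not apply to properly prepared coarse granules in solvent, where recovery is about 80–90%, with overall gentleness at least matching tetrabutylammonium sulfite. For biofilm, that is only an expectation. I'll book one pilot day, activate the granules with concentrated hydrochloric acid, and rinse three times each with water, methanol and dichloromethane. Triplicate spiked extracts, corrected for native residues, will then set the pooling and the remaining days.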